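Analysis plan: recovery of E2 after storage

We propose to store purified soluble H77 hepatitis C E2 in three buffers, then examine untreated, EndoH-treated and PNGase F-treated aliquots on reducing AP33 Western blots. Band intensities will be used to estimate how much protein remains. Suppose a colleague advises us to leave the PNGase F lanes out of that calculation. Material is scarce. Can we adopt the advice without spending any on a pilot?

Yes, we can. With this very protein, strain and blot format, PNGase F treatment abolishes the AP33 signal although E2 is still present and the antibody requires no sugar. Untreated and EndoH-treated aliquots continue to give bands. The mechanism is unresolved, but the exclusion does not depend on it, and counting those lanes would record losses that never occurred.

We will skip the pilot and calculate recovery from the untreated lanes. PNGase F digests will be assessed by Coomassie staining, beside an enzyme-only control to account for the enzyme's own band near 35 kDa.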